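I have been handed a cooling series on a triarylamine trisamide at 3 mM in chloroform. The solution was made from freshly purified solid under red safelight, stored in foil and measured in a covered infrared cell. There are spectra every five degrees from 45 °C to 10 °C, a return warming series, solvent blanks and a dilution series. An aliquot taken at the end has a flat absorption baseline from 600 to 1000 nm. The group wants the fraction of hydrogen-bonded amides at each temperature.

Can I count all the lost free N–H intensity as bonding? That reading fails when light partly oxidises a triarylamine in a chlorinated solvent. A few percent of radical cations can then alter the spectra of several times as many molecules, apparently by associating with neutral ones, and the loss gives only an upper bound.

This solution, though, was protected from light throughout and ended with no absorption near 820 nm. It is unoxidised, so the ordinary calculation applies.

First, I will subtract the solvent blank for each temperature and integrate the free N–H band near 3433 cm⁻¹, using the same limits and baseline rule throughout. That gives A.

Second, I need ε, the integrated absorptivity per mole of fully dissociated molecules. I will take it from the dilute end of the concentration series, where A/(cℓ) stops changing. Here c is the total molecular concentration and ℓ is the path length. Since ε is per mole of molecules, it already includes all three amides. Running that dilute reference over the same temperatures will account for thermal changes in band strength and solvent density.

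Third, I will calculate the bonded fraction, α = 1 − A/(cℓε), for every spectrum.

Fourth, I will check that the other bands agree. As α rises, the stack bands near 3290 and 1655 cm⁻¹ should grow while the free carbonyl near 1683 cm⁻¹ shrinks.

Finally, I will overlay the cooling and warming curves. Solutions at a few millimolar can be metastable, so if the curves differ I will show both, give the waiting times and avoid calling them equilibrium values.

I can report α at each temperature as a direct estimate, with its calibration and baseline uncertainty. There is no reason to book EPR time or write "at most" before these numbers.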